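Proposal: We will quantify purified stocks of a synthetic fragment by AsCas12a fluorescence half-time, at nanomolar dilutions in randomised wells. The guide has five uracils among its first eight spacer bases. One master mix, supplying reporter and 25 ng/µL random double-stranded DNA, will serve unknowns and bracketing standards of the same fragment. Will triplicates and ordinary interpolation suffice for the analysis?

Review: Plate position is the obvious concern, but randomising the wells deals with it.

More interesting is that a fixed amount of enzyme faces a scarce target and plentiful alternatives. Whenever rivals tie up a shared resource, the intended user reads low. Here, unrelated sites with a PAM and a matching seed delay the search. Even at equal decoy frequency, uracil-rich seeds tend to suffer severalfold, while purine-rich, low-GC seeds suffer least, so this guide may well be slow.

To bias a concentration, however, that delay must differ between unknowns and standards. Yours share the guide, the fragment and the master mix, so the curve already includes it. Equal concentrations will give equal half-times, however much both are delayed.

Keep the guide and run the triplicates. Subtract no-target controls, find the time to half plateau, and interpolate as proposed.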